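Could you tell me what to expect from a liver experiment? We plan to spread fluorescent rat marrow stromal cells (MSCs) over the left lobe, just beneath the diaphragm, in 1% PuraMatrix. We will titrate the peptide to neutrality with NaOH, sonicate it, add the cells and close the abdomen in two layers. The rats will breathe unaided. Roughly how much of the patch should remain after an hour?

I suspect rather little. You are letting a self-assembling material assemble before it meets a surface that is moist and constantly rubbed. Such a material probably owes its hold to finishing assembly where it lies, and dispersed pieces of an earlier gel may simply slide away.

On the beating heart, this is a real failure. Neutralized PuraMatrix clumps and kills more MSCs. Sonication restores their survival, but the product is almost all lost within an hour, even though it clings to tilted glass. Your diaphragm could sweep it off similarly, making the liver seem unsuitable for coating. That remains a suspicion, since each organ needs its own test.

I would start from what works on the heart, which is unneutralized peptide. Make 32 µL of 2.5% stock up to 40 µL with concentrated sucrose (about 10% sucrose), and mix with cells in 40 µL Hanks' balanced salt solution just before spreading. Although the pH is 4–5, MSCs tolerate it for an hour. Apply each preparation to a few livers, close for an hour, and choose by the fluorescent cells still in place.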